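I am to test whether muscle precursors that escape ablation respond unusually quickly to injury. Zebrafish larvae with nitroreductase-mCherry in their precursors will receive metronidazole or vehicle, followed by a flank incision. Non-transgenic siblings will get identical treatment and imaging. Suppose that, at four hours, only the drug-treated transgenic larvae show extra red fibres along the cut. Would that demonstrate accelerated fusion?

Everyone will ask about autofluorescence from damaged muscle, but dark wounds in the non-transgenic siblings would dispose of that.

So the signal would be real mCherry. What bothers me is that I'd be inferring a cell's behaviour from a protein that can outlive it. Once a reporter gets loose, its location no longer tells me which cells made it. Plant biologists meet this in roots, where free reporter slips into neighbouring cells and makes a gene seem active over too wide an area.

In my larvae, the drug supplies dying cells full of reporter, and the incision supplies damaged fibres that might admit it. Only the treated transgenic wounds have both. The very pattern I'd be calling accelerated fusion could arise with no survivors at all.

Existing fibres can indeed go transiently red after ablation and wounding. Uptake of released mCherry is the probable explanation, though it hasn't been shown directly. I therefore can't claim fusion, recent or earlier, from their colour.

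I'll record each myotome before cutting, at four hours and daily for three days. Previously red fibres and those with a short-lived early signal get reported outside the lineage count. Lasting label arriving from about one to two days is candidate repair. For doubtful early fibres, I'll film every ten minutes and require a distinct mononucleate cell to merge as its colour spreads through the fibre.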